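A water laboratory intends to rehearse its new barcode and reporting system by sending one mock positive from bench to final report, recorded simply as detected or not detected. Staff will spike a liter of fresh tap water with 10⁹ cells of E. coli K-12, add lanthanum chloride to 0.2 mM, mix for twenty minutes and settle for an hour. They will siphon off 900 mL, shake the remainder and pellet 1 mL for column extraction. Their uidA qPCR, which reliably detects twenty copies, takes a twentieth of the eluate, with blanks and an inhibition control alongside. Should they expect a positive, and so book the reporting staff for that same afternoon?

The spike gives you a million cells per milliliter before any concentration. If the floc carries most of them into the last 100 mL, your pellet holds about ten million, and a twentieth of the eluate contains up to 500,000 copies of uidA, which K-12 does carry. That is 25,000 times what the assay reliably detects. For the blanks and inhibition control to behave while the sample reads negative, nearly all of that target would have to disappear before reaching the reaction.

Poor flocculation can't do that. Tap water varies in alkalinity and phosphate, so the floc may be thin, but cells that stay suspended will still come down in the centrifuge. With no concentration at all, you would have up to 50,000 copies per reaction. Shaking the remainder also prevents you from sampling only the clear liquid above the sediment.

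Fresh tap water may contain enough chlorine to kill the spike, which would matter if you were culturing it. Dead cells still yield DNA, though, and a short qPCR target survives far better than viability does. Eighty minutes at an ordinary residual could cost some signal, but is unlikely to use up that margin.

The most credible route to a false negative is the lanthanum itself. It comes down with the pellet and binds phosphate strongly, so it could trap DNA released during lysis and keep it out of the eluate. An inhibition control added at the PCR stage would miss that loss. However, much of the lanthanum should already be tied up as carbonate or other solids, and with good settling you would need to lose more than 99.99 percent of the target to fall below twenty copies. Even one percent recovery leaves about 5,000. Such a loss would matter greatly if you were reporting concentrations or validating the method for trace contamination, but here a weak positive exercises the barcodes and reporting just as well as a strong one.

You should expect a positive, so run it as written and book the staff for that afternoon.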